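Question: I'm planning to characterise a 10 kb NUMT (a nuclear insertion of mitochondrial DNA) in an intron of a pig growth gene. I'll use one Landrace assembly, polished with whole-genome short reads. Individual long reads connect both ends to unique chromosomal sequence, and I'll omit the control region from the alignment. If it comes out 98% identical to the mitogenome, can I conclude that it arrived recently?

Best answer: Most people would ask whether it is really nuclear, and the reads connecting it to the chromosome answer that.

Knowing where a sequence belongs is different from knowing its bases, particularly when the sample holds many copies of something almost the same. Reads from the common version can align to the rare one, and the consensus may follow them while the unique sequence on either side stays correct.

In your library the common version is the mitochondrial genome itself. Every difference that it displaced would remove some evidence of elapsed time, so the error would run towards youth. You might then link an ancient insertion to a recent change in growth.

On its own, then, 98% would not establish a recent arrival. Pig NUMTs of this size can show that value in one assembly and about 90% in others, probably through such overwriting. An apparent divergence of 2% in place of 10% gives an age about five times too young. Most loci do agree between assemblies, so your value could also be real.

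To find out, locate the same flanks in several independent assemblies of pigs and their relatives, and measure each copy's identity against the same mitogenome. Agreement near 98%, with cleanly empty sites in close relatives, would make youth credible. If the others are near 90%, reconstruct yours from the raw flank-anchored reads. Until then, report the identity as unverified and the insertion as possibly much older.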